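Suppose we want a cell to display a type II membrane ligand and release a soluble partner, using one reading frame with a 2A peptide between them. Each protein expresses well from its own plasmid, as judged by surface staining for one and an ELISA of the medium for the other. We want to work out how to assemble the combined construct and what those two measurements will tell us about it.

Begin with translation. Skipping at 2A leaves about twenty residues on the first product and one proline on the second. A type II protein exposes its C-terminus, so counting residues alone suggests placing it second.

However, staining also requires correct membrane insertion, with the N-terminus in the cytosol. If the secreted protein comes first, its signal peptide has already brought the ribosome to the translocon, which might disturb that insertion. This explanation is unproven, but display can nearly vanish in that order. The ELISA reports only on the soluble partner, so it can still look normal.

Translated first, the ligand begins insertion as it would alone. We therefore arrive at this default: Kozak sequence, full-length ligand without added signal peptide or stop codon, 2A, then the partner with its signal peptide and stop codon. The remnant may reduce potency, but an absent ligand is the greater loss.

The evidence covers only 4-1BBL with IL-12. For other pairs, compare both orders with separate plasmids at equal total DNA, taking both measurements at about 48 hours.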